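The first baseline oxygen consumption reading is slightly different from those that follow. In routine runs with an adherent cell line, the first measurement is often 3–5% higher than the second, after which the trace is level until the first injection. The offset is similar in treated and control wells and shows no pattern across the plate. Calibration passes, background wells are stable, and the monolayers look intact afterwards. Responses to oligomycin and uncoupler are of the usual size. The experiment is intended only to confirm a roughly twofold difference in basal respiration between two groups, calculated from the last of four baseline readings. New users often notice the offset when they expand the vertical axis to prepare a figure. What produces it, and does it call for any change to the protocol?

A first reading that is 3–5% high is a normal settling effect, and it calls for no change to the protocol. When measurements begin, the plate, medium and sensors are still reaching a common temperature and oxygen equilibrium. Both the sensor signal and oxygen solubility depend on temperature, and the plastic exchanges some oxygen with the medium, so a little early drift appears in the calculated rate. The cells may also respond briefly to handling and the first mixing cycles. The trace alone cannot separate these contributions, and there is no practical need to do so.

The offset does not enter the result, because basal respiration is calculated from the fourth reading, by which time the trace is level. It is also similar in both groups and very small beside a twofold difference. Recording several baseline cycles and using the last is standard practice for precisely this reason.

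Keep the four readings and apply the same calculation to every group and run. For the figure, leave the first point in, start the vertical axis at zero, and state in the methods that basal respiration was taken from the final measurement before injection. A line in the laboratory protocol saying that the first reading often runs slightly high will spare new users the worry.

The matter would only deserve another look if the baseline were still drifting at the fourth reading, or if the groups began to settle differently. In that case, check that the medium is at 37 °C and that the plate has had 45–60 minutes in the non-CO2 incubator, then add a baseline cycle or two. The present runs can be used as they are.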